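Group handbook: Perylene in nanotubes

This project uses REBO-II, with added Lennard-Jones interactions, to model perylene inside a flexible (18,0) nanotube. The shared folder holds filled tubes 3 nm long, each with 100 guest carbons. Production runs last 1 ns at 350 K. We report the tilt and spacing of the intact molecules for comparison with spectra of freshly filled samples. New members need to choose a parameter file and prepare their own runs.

1. Load the unmodified parameters, because these molecules are meant to stay intact. We soften C–H bonds to about 3.8 eV only for ribbon growth at 3000 K, where some hydrogen must leave to permit fusion and some must remain to keep edges flat. Packing at 350 K requires no hydrogen loss.

2. Equilibrate before collecting data, since the initial placement biases early frames.

3. Average tilt and spacing over several starting arrangements, because crowded molecules rearrange slowly.

4. Confirm that bonding is unchanged, since a reaction at this temperature suggests a setup error.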